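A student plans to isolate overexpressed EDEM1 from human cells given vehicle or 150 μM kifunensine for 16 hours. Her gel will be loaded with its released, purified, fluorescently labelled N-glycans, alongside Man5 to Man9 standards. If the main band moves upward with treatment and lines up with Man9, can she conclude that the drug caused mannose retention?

Work out the reading from what travels through the gel. In a protein lane, mobility depends on the polypeptide and everything attached to it. That is why a shift in intact, overexpressed EDEM1 needs care after long, high-dose kifunensine treatment. Some of it can survive N-glycan removal, for reasons still unknown.

Here, each fluorescent molecule is a free glycan carrying one label. The polypeptide has been purified away, so no change in it can move a band.

Neutral high-mannose glycans with the same charged label carry the same charge. They therefore separate mainly by size, with each additional mannose slowing migration. Kifunensine inhibits the mannosidases that shorten Man9, so treatment should move signal from the smaller, faster species toward the Man9 standard.

She should match the bands to the standards, subtract background and calculate for each lane:

Man9 fraction = Man9 fluorescence ÷ total fluorescence of the glycan bands.

With one label per glycan, this estimates a molar fraction. If it rises with treatment, she should conclude that mannose was retained, just as she proposed.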